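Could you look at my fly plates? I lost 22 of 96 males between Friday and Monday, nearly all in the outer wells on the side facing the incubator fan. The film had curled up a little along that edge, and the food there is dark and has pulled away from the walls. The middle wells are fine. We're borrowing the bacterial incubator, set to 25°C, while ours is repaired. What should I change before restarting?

From your description, the flies almost certainly died of dehydration. Dark, shrunken food under lifted film on the fan side points to moving air drying those wells, and bacterial incubators usually have no humidity control.

Before restarting, I would make these changes:

1. Put the plates in a lidded plastic box with a few air holes facing away from the fan, and add an open dish of water. Aim for 60 to 70% humidity on a hygrometer inside, opening the vents further if condensation forms.
2. Apply fresh film to dry, room-temperature plates and press it down with a roller, especially at the edges. Give every well the same small air holes.
3. Fill the 36 outer wells with water or 1% agar and use the inner 60 for flies, randomising groups across positions.
4. Use fresh food and transfer on Monday, Wednesday and Friday, since such small volumes dry quickly. Store spare plates bagged at 4°C.
5. Log the temperature inside the box. Many bacterial incubators cannot cool, so they drift above 25°C in a warm room. Label the door so nobody resets it to 37°C.
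6. If the incubator is dark, add a small LED on a 12-hour timer and use a clear box to keep your usual light cycle.

Test the setup over a weekend with two sealed plates of food without flies, one boxed and one in the old position, weighing both before and after. The boxed plate should lose much less weight, and its food should still touch the walls. If it still shrinks, cover some vents and use a wider water dish. If the temperature won't hold, move the box to a stable room at 22 to 25°C for the whole experiment.

Restart with new males, because even the healthy-looking survivors may have been stressed, and keep that cohort in one place even if your own incubator comes back midway.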